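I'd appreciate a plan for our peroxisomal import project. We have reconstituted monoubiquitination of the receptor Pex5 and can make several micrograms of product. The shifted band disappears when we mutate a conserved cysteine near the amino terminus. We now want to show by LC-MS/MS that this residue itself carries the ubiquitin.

Diglycine on cysteine, as on serine, can survive boiling, SDS-PAGE and trypsin in identifiable amounts when the conjugate is plentiful. Expecting total hydrolysis is too pessimistic, so digest your band without thiols or iodoacetamide and allow 114.0429 Da on cysteine, serine, threonine and lysine. Because the evidence is slim, process a ubiquitin-charged E2 and its active-site serine mutant in parallel. Heat and overnight alkaline incubation can still cost you signal. Use room-temperature SDS for low-yield batches, and if only the E2 sites appear, consider digesting briefly at pH 5 before dismissing lability.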